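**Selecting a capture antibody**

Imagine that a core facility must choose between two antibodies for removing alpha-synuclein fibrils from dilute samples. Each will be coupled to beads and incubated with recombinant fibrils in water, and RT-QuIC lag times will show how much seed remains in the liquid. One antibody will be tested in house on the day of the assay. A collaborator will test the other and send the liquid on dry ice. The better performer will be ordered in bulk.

A quick ranking could reject the better antibody simply because its samples travelled frozen. Recombinant fibrils diluted in water seed markedly sooner after one freeze–thaw, at least in one RT-QuIC system. Read against fresh standards, the shipped liquid would then seem to hold more seed than it does. Good capture leaves low concentrations, where the shift is largest, and this dependence on concentration defeats any flat correction.

A fair comparison requires one diluent and one freezing history throughout. Have the collaborator send the antibody, and test both on portions of the same freshly diluted fibrils. Prepare tenfold standards from that stock in the same diluent. Run the standards, starting material and both depleted liquids in triplicate on one plate with unseeded controls. Calculate the fraction removed as one minus the remaining concentration divided by the starting concentration.

If the intended samples are cerebrospinal fluid, repeat in several donors' seed-negative fluid with matching standards. That fluid can hasten or hinder seeding, so quantities across donors are approximate.

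The facility should order whichever antibody leaves less seed under this matched handling.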